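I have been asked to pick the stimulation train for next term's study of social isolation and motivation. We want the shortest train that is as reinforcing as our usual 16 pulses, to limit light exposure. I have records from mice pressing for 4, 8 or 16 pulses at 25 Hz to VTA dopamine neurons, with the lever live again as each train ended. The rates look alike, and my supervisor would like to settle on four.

I should retest with a 1 s lockout after train offset before choosing. These mice may simply be pressing as fast as they can. If four pulses cannot sustain responding across a gap, we would be building the isolation study on a much weaker reward.

I will give one train length per session, uncued, in 10-minute blocks with lockouts of 0, 1, 3, 10 and 0 s. Recovery at the end will argue against fatigue. Then I will square-root the counts from each block's last five minutes and test the within-mouse interaction of length and lockout. Four pulses qualifies only if it keeps up with sixteen where neither is at ceiling or floor, even with presses during stimulation excluded.

The evidence for 1 s is thin and labs disagree, so I need a pilot. Three seconds can suppress mice, whereas rats can keep working on 20 s intervals. I will lengthen the wait if everything stays high and shorten it if everything collapses. I will also try 5–10 presses per reward, remembering that ratios can abolish responding and that their support concerns frequency in rats.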